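Read the whole cross-streak

In cross-streak screens for antimicrobial activity, the usual reading is to measure the clear gap beside the producer and call it inactive when the indicator grows up to its edge. That inference is unsafe. On ISP7 agar, Klebsiella pneumoniae grows close to some Streptomyces isolates yet is partly or completely inhibited farther away. Scoring only the gap at the edge misses this activity.

A workable approach is to standardize the inoculum and read the whole streak against a control. Inoculate the producer as one central line on a square ISP7 plate, prepare a matching plate with an inactive isolate, and incubate both for 7 days at 28°C. Grow the indicator overnight on LB agar at 37°C, then suspend several similar colonies in LB broth to an OD625 of 0.08–0.13 (0.5 McFarland). Swab it perpendicular to the producer, keeping streaks 2 cm apart, and incubate overnight at 37°C. Compare each streak with the control along its full length. Record where each affected zone begins and ends, distinguishing complete inhibition from impaired growth.

The cause of the pattern is unknown. A diffusing compound becomes more dilute with distance, so one possible explanation is an Eagle effect, in which an antibiotic works better at a lower concentration. Alternatively, the producer may shield nearby cells from an ordinary inhibitor, for example by changing local pH or nutrients. Reading the whole streak detects the inhibition in either case.

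For an ambiguous streak or a different system, repeat with replicate streaks swabbed toward and away from the producer, alongside the control. Inhibition that recurs at the same distance while controls grow evenly indicates activity, whereas a patch that follows the swab stroke, appears in controls or fails to recur calls for correcting the inoculation or plates and retesting.

The pattern is established for one reference strain, K. pneumoniae ATCC 13883, against several cave Streptomyces isolates on ISP7. With other indicators, media or producers, neither expect it nor rule it out. Ordinary gap measurement remains valid for a single inhibition zone that starts at the producer.

By default, score the entire streak against a same-medium control, and count distant inhibition as activity even where the gap beside the producer is zero.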